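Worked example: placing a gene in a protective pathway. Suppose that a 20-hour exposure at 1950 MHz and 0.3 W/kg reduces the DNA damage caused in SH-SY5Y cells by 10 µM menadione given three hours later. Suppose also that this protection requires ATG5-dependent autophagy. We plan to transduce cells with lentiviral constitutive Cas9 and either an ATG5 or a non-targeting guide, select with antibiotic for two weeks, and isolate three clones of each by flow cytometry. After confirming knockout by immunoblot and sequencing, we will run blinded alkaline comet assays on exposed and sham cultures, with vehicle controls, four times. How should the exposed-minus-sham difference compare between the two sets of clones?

The comparison relies on the cells retaining their protective response through engineering and cloning. Lentiviral integration, continuous Cas9 expression and antibiotic selection are all stresses, and could in principle precondition cells or blunt that response. To change the answer, however, they would have to remove most of the protection in several independent clones. The acute effects of transduction and selection should have faded during the weeks of expansion, and Cas9 with a non-targeting guide causes little cutting. Nothing given suggests a lasting loss, and the non-targeting clones would reveal one directly.

Single-cell cloning also works best in uniform lines that grow readily in isolation. SH-SY5Y cells clone slowly and include neuroblast-like and more adherent, epithelial-like states, so clones may differ in menadione sensitivity. Comparing each clone with its own sham removes much of that baseline variation. Differences in responsiveness could remain, but are unlikely to divide three against three exactly by guide. Conditioned medium should help recovery after sorting.

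Finally, ATG5 loss could increase oxidative damage enough to saturate the comet assay, concealing protection. Cultured cells generally tolerate ATG5 deletion, and a moderate menadione challenge would need to become several times more damaging to reach that ceiling. A modest rise in sham damage is more plausible, and the sham and vehicle values will show how much range remains.

Under the stated assumptions, the exposed-minus-sham difference after menadione should be negative in the non-targeting clones and close to zero in the ATG5 knockouts, even if their absolute damage is somewhat higher. Vehicle-treated cultures should show little exposure effect in either set. The relevant test is the genotype-by-exposure interaction in menadione-induced damage, with clones as the units for genotype, and it should show loss of protection in the knockouts.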